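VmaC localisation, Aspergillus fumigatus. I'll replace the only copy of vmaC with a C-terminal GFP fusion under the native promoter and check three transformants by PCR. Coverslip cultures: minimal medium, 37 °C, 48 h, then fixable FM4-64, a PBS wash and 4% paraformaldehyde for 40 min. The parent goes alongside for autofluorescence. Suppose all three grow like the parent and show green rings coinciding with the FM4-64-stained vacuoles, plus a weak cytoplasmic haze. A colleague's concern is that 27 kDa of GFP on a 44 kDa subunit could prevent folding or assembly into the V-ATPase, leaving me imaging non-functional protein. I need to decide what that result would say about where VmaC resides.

Subunit C belongs to the peripheral V1 sector of the V-ATPase and links it to the membrane sector on the cytosolic face. The pump cannot work without it, and losing pump activity severely impairs growth in Aspergillus. Since the fusion is the only copy, growth is itself a test of whether the tagged protein works.

If GFP prevented folding or assembly, the transformants should be slow and compact, with fluorescence mostly diffuse, aggregated or inside the vacuolar lumen. Three transformants growing like the parent, with rings on the FM4-64-stained membrane, show the opposite. The rings also argue against wholesale cleavage of the tag, since free GFP would not outline vacuoles. The size of the tag is therefore no reason to doubt this result.

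I would conclude that VmaC resides mainly at the vacuolar membrane under these conditions, provided the parent shows no such rings. Any haze above the parent's autofluorescence is consistent with a small soluble pool, as expected for a subunit that reversibly leaves the pump.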